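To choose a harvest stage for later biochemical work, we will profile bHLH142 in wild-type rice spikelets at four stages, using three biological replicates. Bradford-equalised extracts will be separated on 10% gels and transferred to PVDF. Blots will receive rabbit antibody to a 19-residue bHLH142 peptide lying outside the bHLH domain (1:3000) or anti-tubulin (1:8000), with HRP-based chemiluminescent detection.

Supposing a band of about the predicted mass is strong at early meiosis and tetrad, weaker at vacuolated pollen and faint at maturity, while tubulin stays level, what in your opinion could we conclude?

Let's imagine we harvest at the apparent peak and later recover very little bHLH142, even though tubulin was level and the replicates agreed. What could those checks have missed?

The first candidate is band identity, since tubulin says nothing about what our peptide antibody binds. Rice has many bHLH proteins, including others active in anthers. However, their similarity is concentrated in the bHLH domain, and our 19 residues lie outside it. To mislead us, another protein would have to share an epitope in that divergent region, run at about the same mass and supply most of the signal. To spoil the harvest choice, it would also have to peak at a different time from bHLH142. That combination is unlikely, especially as the pattern fits a regulator working in the tapetum, which is active around meiosis and then degenerates. A sequence search with the peptide is a cheap check, and null-mutant extract would give formal proof, but we needn't wait for a mutant to choose a stage.

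Next we work back to the material we ground up. A spikelet is much more than its tapetum, and its composition changes as the hull grows and pollen fills. Our band could therefore fade partly because the expressing cells contribute less of the total protein, with tubulin staying level throughout. That could explain a good part of the decline, and it would matter if we claimed downregulation within individual cells. For choosing starting material, though, target per unit of extracted protein is just what we want to know.

So we can reasonably conclude that bHLH142 is most abundant, relative to total spikelet protein, at early meiosis and tetrad, lower at vacuolated pollen and scarce at maturity. We should harvest across the early meiosis to tetrad window, with no basis here for preferring one of those two stages.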